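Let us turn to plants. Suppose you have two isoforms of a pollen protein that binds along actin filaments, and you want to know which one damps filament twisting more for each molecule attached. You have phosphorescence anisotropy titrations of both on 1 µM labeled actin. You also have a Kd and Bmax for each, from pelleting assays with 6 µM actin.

Your next move is back to the centrifuge. Those constants are apparent values, and they may misdescribe dilute actin. If only half the predicted molecules are really attached, each gets credit for half its true effect. The evidence for such failures is thin and their cause unknown, but one isoform can transfer well while its relative does not, so you check both.

Could a depletion correction spare you the work? You do need it, but it raises the binding predicted at low actin, so it cannot cure an overestimate.

Pellet each isoform with 1 µM actin across the full titration, using the label, phalloidin, buffer and temperature you had in the cuvette. Spin six times the volume to keep the pellet measurable. This gives you v, the molecules bound per protomer.

Now convert the initial and final anisotropies to an angle, θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))], and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 for bare actin. Report the maximal restriction, θ0 − θsat, and the approximate reach in protomers, n. Their product answers your question for sparsely decorated filaments.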